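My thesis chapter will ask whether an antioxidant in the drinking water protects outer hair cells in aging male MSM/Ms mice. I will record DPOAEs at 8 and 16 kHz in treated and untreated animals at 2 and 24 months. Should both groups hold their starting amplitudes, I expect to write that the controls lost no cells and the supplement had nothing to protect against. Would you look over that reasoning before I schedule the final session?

That conclusion could declare depleted ears intact and miss any real protection. At those frequencies, untreated two-year-old MSM/Ms males can have nearly youthful emissions although roughly half to three quarters of the outer hair cells at the nominally matching places are gone. Nobody yet knows why. Your groups could therefore look alike in the recordings and still differ greatly in survival.

Schedule cochlear fixation straight after the last recording, and include 2-month-old males of the strain as a reference. Stain with anti-myosin VI at 5 μg/mL and phalloidin at 4 units/mL. Score a 100 μm segment at 1.0 and 2.0 mm from the apex for your two frequencies, and at 0.4 and 4.3 mm to cover the ends, keeping outer and inner cells separate. Convert each score to survival as 100 × count / young mean for that position. Then compare treated and untreated mice at each position, showing amplitude changes next to the counts.

Decide whether the supplement protects cells from that comparison, however similar the emissions look.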